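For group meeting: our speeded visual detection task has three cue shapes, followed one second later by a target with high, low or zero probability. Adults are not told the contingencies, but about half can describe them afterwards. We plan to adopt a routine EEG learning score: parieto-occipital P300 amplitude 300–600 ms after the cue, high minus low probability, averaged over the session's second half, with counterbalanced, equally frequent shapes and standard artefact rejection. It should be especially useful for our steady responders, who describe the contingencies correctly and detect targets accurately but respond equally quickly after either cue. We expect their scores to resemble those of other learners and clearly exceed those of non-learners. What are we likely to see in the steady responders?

Let's start with what would make that voltage differ between cues. The shapes are counterbalanced and equally frequent, so appearance and rarity shouldn't do it. The window also closes 400 ms before the target, which keeps out the target response and the button press that follows it. We're left with how the person processes the cue, and P300 generally grows with the attention and task significance a stimulus receives.

So a learner should score highly if the high-probability shape has become a signal to pay attention and get ready. But does knowing the probabilities guarantee that? I could notice that triangles usually precede targets, tell you so afterwards, and still simply wait for the target on every trial. Or I could get equally ready after both shapes that might bring a target, and relax only after the zero cue. Either way, I'd be accurate and fully aware, with almost nothing left when you subtract low from high. That assumes the P300 difference depends on using the cue, and labs' results on that don't all agree.

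And I'd respond equally quickly after both cues, which is exactly how you've picked out your steady responders. Their descriptions show that they learned, but the one behavioural sign that they treat those cues differently is missing.

Could they be anticipating differently without it showing in their speed? Yes, if their reaction times are at floor, and a known predictor might attract some attention even when it isn't used. So I wouldn't predict exactly zero for everyone. But nothing you've described establishes a floor, and accurate detection doesn't help, since it needn't involve the cue at all.

I'd therefore expect their scores to be smaller than those of learners who speed up, possibly near zero and overlapping with the non-learners. I'd treat the score as a measure of differential cue use, and keep classifying the steady responders as learners from their descriptions.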